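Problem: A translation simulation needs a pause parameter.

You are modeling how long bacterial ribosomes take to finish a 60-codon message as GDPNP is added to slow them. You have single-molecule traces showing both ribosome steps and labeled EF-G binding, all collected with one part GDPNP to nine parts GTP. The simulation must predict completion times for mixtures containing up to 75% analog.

Most people first fix the pause length at its measured value and set the pause probability equal to the analog fraction. Both choices can mislead. Bound EF-G appears to escape by exchanging GDPNP for GTP, and every rebinding of analog prolongs the pause. Across your range, expect pauses to lengthen severalfold, while their probability may reach only about half. Measure both inputs as follows.

1. Prepare GDPNP:GTP ratios of 1:9, 1:2 and 3:1 at one total concentration, along with GTP alone.

2. Estimate the longest dwell from τ ≈ τ0(1 + aR). Here R is the ratio, 1/τ0 is the analog's dissociation rate, and a is its relative capture efficiency. Start with a = 1, obtain τ0 from your existing data, and allow a twofold margin because this guide is unvalidated.

3. Record for several minutes with a bleaching lifetime near 10τ, or correct using 1/τ = 1/τobserved − 1/τbleach. Uncorrected bleaching flattens the trend.

4. Keep visits that produce a step, timing them from step to departure. Brief unproductive visits would dilute the pause probability. Treat truncated events as censored.

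5. Fit p(t) = (f/τslow)exp(−t/τslow) + ((1−f)/τfast)exp(−t/τfast) by maximum likelihood, giving every mixture its own slow fraction f and lifetime τslow.

6. Compare the fits. A constant τslow justifies one pause length. A rising τslow supports exchange, although indirectly, so check that long events have no dark gaps suggesting protein replacement.

7. Give the simulation each mixture's own parameters. The mean completion time is approximately 60[tother + fτslow + (1−f)τfast], where tother is the mean interval from EF-G departure to the next step in that mixture. Interpolate within the measured range, and test the prediction at an intermediate ratio.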